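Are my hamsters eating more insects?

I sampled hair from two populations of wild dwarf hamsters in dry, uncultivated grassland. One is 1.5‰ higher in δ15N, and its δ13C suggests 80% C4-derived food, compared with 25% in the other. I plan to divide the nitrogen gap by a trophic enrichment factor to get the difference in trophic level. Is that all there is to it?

Correct for the plants first, because wild C4 herbs can start out higher in δ15N than adjacent C3 herbs. Try an offset of 2.3‰, appropriate to semi-arid northern China, and test 1–5‰ for species differences.

Multiply by the dietary contrast: 2.3 × 0.55 is about 1.3‰. Subtracting leaves roughly 0.2‰, and only that remainder, with its uncertainty, should be divided by your enrichment factor. It gives little reason to infer extra insects.

The offset rests on limited leaf data and mixed findings, so measure the seeds your hamsters actually eat.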